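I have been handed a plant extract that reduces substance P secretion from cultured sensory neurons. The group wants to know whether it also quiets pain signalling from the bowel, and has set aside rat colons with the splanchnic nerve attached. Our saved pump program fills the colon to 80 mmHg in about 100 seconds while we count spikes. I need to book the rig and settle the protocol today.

That quick fill probably releases too little substance P for the extract to matter. In mice, prolonged, strong distension recruits a peptide component worth about a third of the response. I will run two mild reference ramps to 40 mmHg, apply extract or vehicle, then fill to 120 mmHg over about 10 minutes, piloting from 1 mL/h. I will express firing above rest as a percentage of the second reference's peak increase. The evidence is thin, so an NK1 antagonist group must show reduced firing before I trust a negative result in rats.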